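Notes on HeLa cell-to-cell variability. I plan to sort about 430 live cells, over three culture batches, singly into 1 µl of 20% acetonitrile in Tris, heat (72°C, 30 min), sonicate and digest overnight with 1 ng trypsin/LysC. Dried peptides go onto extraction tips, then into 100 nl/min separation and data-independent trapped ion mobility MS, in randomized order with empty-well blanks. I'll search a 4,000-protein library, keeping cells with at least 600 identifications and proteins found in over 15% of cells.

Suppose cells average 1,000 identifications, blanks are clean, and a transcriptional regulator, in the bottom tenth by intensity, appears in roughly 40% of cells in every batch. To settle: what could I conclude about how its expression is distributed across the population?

My first temptation is to read this as a regulator that is on in 40% of cells and off in the rest. But I am identifying only about a quarter of the library per cell, and this protein is among the faintest, probably resting on one or two peptides near the detection limit.

Could dropout alone account for 60% missing? If every cell held the same amount, and its signal averaged just below the threshold, modest variation in recovery, digestion and ion counts would push it over in about 40% of them. Real differences in cell size, roughly twofold across the cycle, would add to that. No unusually large error is needed, so I should expect this pattern even from a uniformly expressed protein.

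My controls don't separate these possibilities. Clean blanks argue against contamination but say nothing about false negatives, and the same detection limit would reproduce the same fraction in every batch. The measured intensities are also biased towards the upper tail, so their spread won't describe the population.

I can conclude that the regulator is detected in about 40% of cells, but I cannot infer an expressing subpopulation, bimodality or absence in the rest. The likeliest reading is broad, low expression with incomplete detection. I would check whether detection tracks each cell's total signal, and run single-cell-sized aliquots of pooled lysate, where similar patchiness would show that measurement alone suffices. To establish the actual distribution, I would use validated immunofluorescence or an endogenous fluorescent tag.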